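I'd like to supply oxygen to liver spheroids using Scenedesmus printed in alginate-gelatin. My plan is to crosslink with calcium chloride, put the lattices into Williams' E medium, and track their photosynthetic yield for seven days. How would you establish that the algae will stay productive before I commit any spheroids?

Check the transfer first. In strontium-crosslinked alginate-methylcellulose, healthy-looking Scenedesmus loses detectable photosynthesis within four days of entering an RPMI blend directly. Five minutes in TRIS-phosphate (TP) medium beforehand prevents this, while rinsing is insufficient.

That isn't established for your materials, so divide one freshly crosslinked batch among direct transfer, an immediate five-minute TP soak before transfer, and TP throughout, with at least three lattices each. Compare greening and yield on days four and seven. Fix the culture if TP-only lattices fail, and examine your medium if only they grow. Otherwise, adopt soaking if it beats direct transfer.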